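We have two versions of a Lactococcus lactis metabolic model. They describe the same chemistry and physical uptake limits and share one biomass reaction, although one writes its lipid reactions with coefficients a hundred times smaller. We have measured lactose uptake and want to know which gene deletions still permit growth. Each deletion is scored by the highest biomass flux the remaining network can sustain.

Each score arises from maximizing biomass flux subject to Sv = 0 and bounds, where S holds the coefficients and v the fluxes. Multiply reaction i's coefficients by θ and divide its flux and bounds by θ. Since (θSₘᵢ)(vᵢ/θ) = Sₘᵢvᵢ, every balance survives.

An objective summing over fluxes, such as distance from wild type, would now weight that reaction differently, and metabolite turnovers would be needed instead. Here the objective is one unchanged flux, so its maximum is identical. Take either version, disable each gene's dependent reactions, and maximize growth as usual.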